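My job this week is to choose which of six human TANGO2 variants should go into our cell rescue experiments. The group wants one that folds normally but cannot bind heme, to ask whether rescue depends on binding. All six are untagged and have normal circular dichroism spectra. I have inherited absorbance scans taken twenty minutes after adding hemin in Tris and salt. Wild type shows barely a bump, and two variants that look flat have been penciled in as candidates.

I can't choose from these scans. Ferric hemin may need upward of four hours to give a Soret peak with a TANGO2-family protein, and even wild type has hardly responded. We could build the entire rescue experiment around a variant that binds perfectly well.

Dithiothreitol (DTT) can give an earlier, stronger peak, so I'll rerun wild type and every variant at 10 µM with equimolar fresh hemin, both with and without 5 mm fresh DTT, meaning 5 millimoles per liter. They'll spend six hours in darkness at 20 °C, with scans at the start, the half hour, and each hour. From each blanked spectrum I'll subtract equally aged, blanked protein-only and hemin-only controls, since DTT affects heme too.

Evidence on timing is thin for animal homologs, so I'll find the 412 nm plateaus myself before titrating. My candidate should stay flat in both conditions while wild type develops a clear peak, and I'll want independent confirmation. Even then, such slow binding won't by itself show that TANGO2 carries heme in cells.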